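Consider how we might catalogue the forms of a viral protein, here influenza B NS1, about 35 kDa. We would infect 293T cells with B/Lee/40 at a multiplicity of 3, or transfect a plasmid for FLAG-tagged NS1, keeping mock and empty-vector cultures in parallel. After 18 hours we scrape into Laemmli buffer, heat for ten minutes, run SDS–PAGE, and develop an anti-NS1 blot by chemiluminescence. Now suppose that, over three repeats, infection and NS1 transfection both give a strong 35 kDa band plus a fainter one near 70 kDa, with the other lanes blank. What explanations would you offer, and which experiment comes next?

Let's start with the antibody. Could it be seeing a host protein? Our mock and empty-vector lanes are blank, so that protein would have to be induced by both infection and NS1 alone, which is unlikely. The transfection also shows that no other viral protein is needed.

Now we take the handling. Scraping into SDS stops enzymes quickly, and heating with reductant should separate most complexes. But NS1 naturally dimerises, and a faint band needs only a small fraction to survive or reassociate. Tired reductant could allow disulfides, and heating can aggregate some protein. We therefore can't assume that this species existed in the same form inside cells.

At twice the monomer's mass, our leading explanation is an NS1 dimer. A covalent link to a host protein, or several ubiquitin-like modifiers, comes second, since one modifier would add too little.

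Next we split a lysate, compare no reductant with fresh 100 mM dithiothreitol, with and without urea at mild temperature, and probe for NS1 and FLAG. Collapse with reductant suggests disulfides, while collapse with urea suggests a stubborn non-covalent dimer. If the band persists, we immunoprecipitate it through FLAG and use mass spectrometry to look for a partner or modification.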